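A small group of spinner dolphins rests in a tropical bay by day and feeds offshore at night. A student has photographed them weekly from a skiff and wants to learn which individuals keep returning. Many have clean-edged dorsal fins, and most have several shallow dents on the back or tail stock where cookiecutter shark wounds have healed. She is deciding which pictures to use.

The telling detail is that the identifying marks are dents. A dent has sloping walls that catch light unevenly, so a slanting view may reveal it even while compressing the fin's outline. Hence the customary side-on requirement can reject the very picture that identifies a dolphin.

She should therefore retain every picture with readable features, at any heading or distance. Blur and weak contrast hide dents, so those two factors set the scar grade. Angle and fin visibility govern outlines, so they count only toward a second grade for fins. Evidence for the gain is thin, and she can check it by counting the extra confirmed matches that angled pictures supply.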